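Dear student,

A soil scientist would naturally assume that rinsing a mineral fraction, after separating it in dense salt solution, removes only salt. It also removes organic carbon, probably by dispersing particles and dissolving organic matter. Soils lose different amounts, so even comparisons shift.

A biochemist might equally trust a cold spin to remove only rubbish. Yet particles of the protein BAFF, coated with the receptor atacicept, precipitate on ice, for reasons unknown, and almost all end up in the pellet. Both workers tidy away the thing they want. Now consider your project.

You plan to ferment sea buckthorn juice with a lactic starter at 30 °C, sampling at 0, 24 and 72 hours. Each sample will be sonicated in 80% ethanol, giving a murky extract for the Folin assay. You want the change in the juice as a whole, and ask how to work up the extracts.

Your unwanted material is the murk, and removing it probably takes reactive compounds too. Expect values about a fifth to a third lower if you clarify first, whether by membrane or fast spin. As with the soils, the loss varies, and it could hide most of a rise during fermentation.

The soil scientist can skip the rinse, but you need a clear light path, so postpone your cleanup until after the reaction. Resuspend each extract, develop the colour with the solids present, filter through 0.22 μm Nylon 66 and read promptly at 760 nm. Stagger the tubes to equalise reaction times, and filter your standards and blanks too.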